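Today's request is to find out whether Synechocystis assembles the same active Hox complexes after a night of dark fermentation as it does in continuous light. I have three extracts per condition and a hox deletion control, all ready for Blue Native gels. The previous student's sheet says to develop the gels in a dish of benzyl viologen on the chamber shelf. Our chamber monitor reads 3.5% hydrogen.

That dish would get roughly thirtyfold less hydrogen than the pure gas provides. Even a major complex can stay blank at that level, and I might wrongly call it unassembled.

So I will seal the gel, inside the chamber, in a gas-tight vessel of anoxic buffer with 1 mM benzyl viologen. I will flush it with 100% H2 at our vented manifold and keep it under that gas, taking photographs until no further bands emerge. My inventory comes from this gel. A shelf duplicate, matched for load, dye and time, only tells me which forms need more hydrogen.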